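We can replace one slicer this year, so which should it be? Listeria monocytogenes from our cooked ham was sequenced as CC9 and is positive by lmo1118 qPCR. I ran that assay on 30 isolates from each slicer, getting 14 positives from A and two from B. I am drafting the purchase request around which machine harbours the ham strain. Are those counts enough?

Your counts rest on lmo1118, which can be present in one isolate and deleted in its near twin. Slicer B could harbour the ham strain without that gene.

Put all 44 negatives through assays for the plant's other clonal complexes, starting with the commonest. Calibrate cutoffs on your own positive and negative controls at matched DNA input, accepting only signals as early as the true positives. Set those isolates aside. Sequence whatever remains after confirming its species, plus CC9 positives from both machines. Base the request on genome-wide matches to the ham isolate.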